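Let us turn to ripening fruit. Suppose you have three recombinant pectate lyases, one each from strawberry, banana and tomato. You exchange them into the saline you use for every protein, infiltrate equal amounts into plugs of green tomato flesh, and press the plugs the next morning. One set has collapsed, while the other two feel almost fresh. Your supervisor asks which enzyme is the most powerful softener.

You cannot say yet. Related lyases may peak several pH units apart, and your saline may simply have suited the winner. So draw a curve for each protein, plotting polygalacturonate cleavage, read at 235 nanometers, against pH from roughly four to ten. Move each protein by dialysis to its own peak. Now repeat the infiltration with matched doses and calcium, pairing every plug with one that receives only the corresponding buffer. Count only the extra softening. This effect has little direct documentation, so test it by running a common buffer alongside.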